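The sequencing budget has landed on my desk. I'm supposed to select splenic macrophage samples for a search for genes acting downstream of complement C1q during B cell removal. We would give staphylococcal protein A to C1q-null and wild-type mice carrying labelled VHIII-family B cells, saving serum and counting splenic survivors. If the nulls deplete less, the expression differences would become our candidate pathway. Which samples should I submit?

That gene list would rest on C1q directly explaining the weaker depletion. But protein A needs circulating IgG, and human IgG takes C1q-null mice from roughly half-strength depletion to the wild-type level. I might end up sequencing the consequences of different antibodies.

So my first purchase is immunoassays for total IgG, its subclasses and the fraction that binds protein A. If the genotypes match, I'll test C1q add-back and choose samples from that experiment.

If they don't, both get 1 mg of human polyclonal IgG intraperitoneally a day before transfer. Monoclonal VHIII-family IgG2a is excluded because it can turn the challenge fatal. Four hours after transfer comes 1 mg of endotoxin-free protein A intraperitoneally, with counts 72 hours later. Keeping unsupplemented arms, I'll calculate 1 − (treated recovery / mean vehicle recovery) within each genotype and IgG condition.

A lasting deficit sends me to add-back. Equal depletion means C1q is dispensable with that IgG, though it could still contribute otherwise. I'll freeze the macrophages and submit nothing until this comparison is done.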